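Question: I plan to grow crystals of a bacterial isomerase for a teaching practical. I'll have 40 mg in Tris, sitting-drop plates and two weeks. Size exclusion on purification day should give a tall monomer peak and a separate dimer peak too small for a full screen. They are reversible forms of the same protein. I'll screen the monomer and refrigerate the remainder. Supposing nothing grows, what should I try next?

Best answer: You are choosing your material from one early measurement of something that can still rearrange. Whenever components remain free to associate, the proportions can shift as the sample waits. Platelets in citrated blood do this on a mixer: they gradually clump, so the count depends on when you take it.

Your monomers can likewise pair up in storage. The first chromatogram may therefore badly understate how much dimer you could have, and you could abandon the protein without testing the form that crystallizes.

Try making more dimer by waiting. A small peak can overtake the monomer after a few days at 4 °C, though this rests on one protein, so measure yours. Keep up to half the preparation at several mg/mL and inject equal samples daily for at least three days. When dimer area divided by combined peak area levels off, repeat the preparative separation, or do it sooner if aggregates build up.

Don't merge the pools just because they interconvert. Possibly only one will crystallize, and only while newly isolated. Have plates ready, and screen both straight away at matching mass concentration.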